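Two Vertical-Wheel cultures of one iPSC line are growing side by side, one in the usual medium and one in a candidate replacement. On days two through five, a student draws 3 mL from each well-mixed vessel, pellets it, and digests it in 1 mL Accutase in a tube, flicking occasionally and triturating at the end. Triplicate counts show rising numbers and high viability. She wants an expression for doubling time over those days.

A hasty calculation would take the counter reading as the culture density and overstate it threefold. If the vessel holds C cells per mL, the sample contains 3C cells. These end up in 1 mL, so a reading R gives C = R/3, and a culture of volume V contains N = RV/3 cells.

Had the counts followed stirring in enzyme inside the vessel, the observed total would be hN, where h is the fraction recovered. A medium change can push h down to around a half or less, perhaps through shear, without much lowering viability. One then needs a gently digested sample to separate growth from loss. Her counts already come from such samples, so no stirred-harvest term enters, and the usual derivation holds.

Exponential growth gives N(t) = N₀ exp(μt). Sampling removes cells and liquid together, leaving density unchanged, so provided feeding preserves volume, ln C(t) = ln C₀ + μt. She should fit ln(R/3) against time over the straight portion for each medium and report the doubling time as ln(2)/μ.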